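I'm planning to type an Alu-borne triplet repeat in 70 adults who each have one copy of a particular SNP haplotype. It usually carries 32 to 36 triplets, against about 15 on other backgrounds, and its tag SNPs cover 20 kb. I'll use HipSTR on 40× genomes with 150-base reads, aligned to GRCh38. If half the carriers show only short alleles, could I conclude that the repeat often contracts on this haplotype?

Your conclusion would rest on not finding something, with a method that has fewer chances to find it than to find the alternative. Fitting inside a read isn't enough. The read must also land with recognisable sequence on both sides, which happens less often as the target grows.

Allowing 10 bases per side, a 35-triplet allele gets around three such reads while its short partner gets eleven, and repetitive flanks reduce the support further. This is the likely reason that HipSTR can disagree with long-read amplicons in roughly 70% of longer-allele carriers at such a locus, often by reporting only the short allele. You could get your supposed result without a single contraction.

Keep the SNP assignments, but size all 70 people by long-read amplicon sequencing. Amplify from unique flanks, note the bands on a gel, and obtain about 3,000 nanopore reads across the repeat each, all basecalled with one model. Where a carrier still shows two short alleles, inspect the reads and gel, since PCR also favours short products, although rare recombinants exist. Depth alone won't make the counts exact, so confirm a subset by fragment analysis.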